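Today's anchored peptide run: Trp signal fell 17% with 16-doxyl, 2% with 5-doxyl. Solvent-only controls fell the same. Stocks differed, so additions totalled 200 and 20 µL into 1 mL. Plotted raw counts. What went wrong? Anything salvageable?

Both drops are explained by dilution. Adding 200 µL to 1 mL leaves the peptide at 1/1.2 of its starting concentration, a 16.7% fall, while adding 20 µL gives a 2.0% fall. That matches your samples and your solvent controls, so neither probe produced detectable quenching, and the apparent preference for 16-doxyl says nothing about depth.

To salvage the data, subtract the blank and multiply each reading by its total volume over the starting volume, which is 1.20 and 1.02 at the endpoints. Alternatively, divide each by its matching solvent control, but don't apply both corrections. The curves should come out essentially flat. The 5-doxyl series is usable as a provisional negative. If the stocks were in ethanol or another organic solvent, keep only the 16-doxyl points below about 2% solvent, because 17% can disturb both the bilayer and peptide binding.

Next time, make both stocks 10 mM in ethanol. With 500 µM lipid and about 5 µM peptide in 1 mL, five 1 µL additions reach roughly 10 mol% quencher with only 0.5% solvent. Mix promptly, let the signal settle after each addition, and keep the solvent controls and peptide-free blanks. Plot control intensity divided by sample intensity against mol% quencher, so that the probes are compared at equal loading.

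If the curves remain flat, the tryptophan may simply sit in the water while the anchor holds the peptide on the membrane. Check any spectra you saved today, since a peak near 350 nm would support exposure, as would strong acrylamide quenching. Unbound peptide looks much the same, so confirm binding by flotation and raise the lipid concentration if necessary. The other possibility is that too little active quencher reached the bilayer. A known membrane-inserting tryptophan peptide will test that, and if it also fails to quench, check the loading calculation and remake the stocks.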